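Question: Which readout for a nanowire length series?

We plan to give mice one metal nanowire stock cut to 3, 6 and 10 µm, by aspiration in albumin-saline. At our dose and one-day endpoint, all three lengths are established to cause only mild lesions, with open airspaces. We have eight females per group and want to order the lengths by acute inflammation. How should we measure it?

Best answer: Any readout based on washing cells out invites the question of whether all groups give them up equally readily. A wash misleads when one treatment holds back more of the target than another. Severely damaging long mineral fibres can rank too low in this way, possibly because congested regions return few cells.

That explanation requires substantial tissue damage, and your lesions are mild throughout. For different lengths of a single material under those conditions, lavage and histology tend to agree.

So use ordinary bronchoalveolar lavage. Wash the lungs three times with 0.8 mL of cold saline, count total cells, and multiply by the granulocyte fraction. Compare each length with vehicle and rank on those counts.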